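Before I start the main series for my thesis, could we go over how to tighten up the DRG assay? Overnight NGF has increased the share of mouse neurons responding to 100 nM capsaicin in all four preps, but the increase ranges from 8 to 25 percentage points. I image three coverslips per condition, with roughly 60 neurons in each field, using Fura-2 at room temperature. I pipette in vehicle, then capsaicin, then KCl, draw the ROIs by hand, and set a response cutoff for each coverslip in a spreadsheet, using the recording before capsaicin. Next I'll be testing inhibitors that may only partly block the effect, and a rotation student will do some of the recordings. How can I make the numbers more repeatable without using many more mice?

I'd start by replacing the spreadsheet cutoffs with one scripted rule. Your effect is already reasonably consistent, though: with 180 neurons per condition, sampling alone gives the difference a standard error of about five points, which could explain much of your range.

1. Fix the criteria. A reasonable start is a background-subtracted ratio rise within 60 seconds exceeding both five pre-vehicle baseline standard deviations and the coverslip's mean vehicle response plus 3 SD. Cap the latter at one fixed ceiling above untreated noise, perhaps 20% of baseline, because real responses to pipetting can raise it and hide capsaicin responders. Count neurons responding to KCl or capsaicin. Try it on your four preps, then lock it.
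2. Count vehicle responders separately against that ceiling. NGF may or may not increase them, so check by condition and report capsaicin results with and without them.
3. Count more neurons per mouse. Spot the cells onto more coverslips or use a 10x objective that transmits 340 nm, aiming for 400 to 500 per condition. Cellpose makes the outlining manageable.
4. Standardize delivery. Use perfusion if available, or fixed volumes and timing, with fresh capsaicin dilutions from single-use aliquots. Keep NGF exposure and bath temperature constant.
5. Run control, NGF and NGF plus inhibitor in every prep, blinded and interleaved, with matched DMSO. Include inhibitor alone initially.
6. Have the student record complete sets of conditions, after splitting one prep with you to check agreement.

Analyze with mouse as the replicate, comparing NGF with and without inhibitor within preps. Run a power calculation first, since half-block may be only eight points, and favor fewer inhibitors tested well.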